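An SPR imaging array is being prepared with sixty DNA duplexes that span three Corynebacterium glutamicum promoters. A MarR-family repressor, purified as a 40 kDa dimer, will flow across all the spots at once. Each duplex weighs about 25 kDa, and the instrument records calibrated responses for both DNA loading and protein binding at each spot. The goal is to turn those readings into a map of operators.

Each spot reports bound mass. With DNA loading D, the number of duplexes is proportional to D/25. One dimer on each therefore gives

Rmax = D × (40/25) × 0.78,

where 0.78 corrects for the different responses of protein and DNA. If a fraction f of duplexes carries particles of n dimers, then

%Rmax = 100 × response/Rmax ≈ 100 × f × n.

Mapping requires f, yet the instrument supplies only the product. Even one cysteine per subunit permits disulfides between dimers, so oxidized protein may brighten the whole array. Arithmetic cannot separate the two factors, and n must be controlled chemically.

1. Inspect the sequence for cysteines, counting those too distant to pair inside a dimer. A protein with none needs no reductant.
2. Purify with 1 mM TCEP, but assume that protection ends on dilution.
3. Most importantly, supply fresh 1 mM DTT in both flow buffer and samples from the very first run. Use a base of 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20.
4. Include an unrelated duplex and inject 10, 100 and 1,000 nM protein. Because f = C/(C + KD) at concentration C, low concentrations alone can miss weak sites.
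5. Calculate %Rmax from reference-subtracted readings near the end of each injection. Values well over 100 point to multimers or several sites.
6. If all spots respond, pre-reduce the sample and repeat in DTT with nothing else altered. Do this before diluting or adding salt or competitor, which leave covalent links intact. If reduction has no effect, examine electrostatics, aggregation and surface adsorption.
7. Truncate the selectively bound duplexes and align them to define each operator.

The evidence behind this precaution is slim, and surface multimers are inferred. Examine reduced, untreated and peroxide-treated samples by mass photometry, and compare their binding, since oxidation makes some MarR proteins release DNA. Brighter spots alone demonstrate neither higher affinity nor redox control in cells.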